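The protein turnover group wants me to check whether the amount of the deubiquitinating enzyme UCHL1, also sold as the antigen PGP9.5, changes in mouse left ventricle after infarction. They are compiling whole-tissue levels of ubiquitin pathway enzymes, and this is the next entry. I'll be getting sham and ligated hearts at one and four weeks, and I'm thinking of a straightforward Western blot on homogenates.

The name PGP9.5 makes me pause, because this band misleads when it stands in for cardiac nerves. Mouse cardiomyocytes make most of the protein and most of the extra that appears after infarction. A claim about sprouting would send me to sections, with a myocyte stain and a second nerve marker.

But the group's table asks how much enzyme the tissue holds. UCHL1 from muscle belongs in that number as much as UCHL1 from axons, so pooling the cells is exactly what I want.

I'll dissect the same region from every heart, since the level varies with distance from the infarct at one week. Then I'll extract them all alike, load equal protein within the linear range, and spread the groups across gels with a shared reference sample. Each band gets normalized to its lane's total protein and compared with shams from the same time, with each mouse as one replicate.

I'll run the Western as proposed and enter the fold change as total left ventricular UCHL1.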